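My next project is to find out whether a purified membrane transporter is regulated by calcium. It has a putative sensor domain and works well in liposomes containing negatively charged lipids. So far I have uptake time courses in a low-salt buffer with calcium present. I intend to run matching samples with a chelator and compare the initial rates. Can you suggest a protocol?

The key is to replace the calcium you remove with magnesium. Without divalent counter-charges, anionic liposomes at low salt can lose all uptake, making an unregulated protein look calcium-dependent.

1. Treat buffers with Chelex at 3 g/L before adding magnesium.
2. Strip the protein for 30 minutes in 50 mM each of EGTA and EDTA, then desalt into 5 mM EGTA without EDTA.
3. Reconstitute with 5 mM EGTA and about 3 mM ultrapure MgCl₂. Include magnesium in all later buffers.
4. Assay in 20 mM HEPES and 5 mM EGTA, with or without 6 mM CaCl₂, which leaves about 1 mM calcium free. Set free magnesium to 1.5 mM and pH to 7.4 in both.
5. Test a sensor deletion and a folded mutant with alanines at the calcium-binding positions, normalising to incorporated protein.

Conclude regulation only if the wild type alone responds. Membrane destabilisation is the likely mechanism but rests on limited evidence, so check leakage if it matters. Magnesium is not an inert substitute if it forms part of your substrate.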